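An unusually long fishing voyage in satellite records looks like a feat of endurance. It may be two voyages. Software that recognises a harbour visit only from a signal sent inside the harbour misses the visit whenever the transmitter goes quiet.

Protein blots can also produce false absences. In colon cells, the junction protein claudin-23 can appear at several times its expected size, probably because it stays assembled. Anyone inspecting only the expected position misses it. Both searches recognise only the usual presentation.

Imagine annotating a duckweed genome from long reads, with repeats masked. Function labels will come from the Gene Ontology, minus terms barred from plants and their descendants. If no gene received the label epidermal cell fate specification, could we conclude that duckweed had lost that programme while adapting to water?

Again, an admission rule comes before observation, so an entire class can disappear without being absent. The permitted vocabulary is the harbour boundary, or the inspected strip of blot. This label is curated for plant root genes, but its ancestor, epidermis development, has been barred from plants. The deletion would produce the same blank in any species, so it says nothing about duckweed.

To give the label a chance, start from experimentally supported terms throughout green plants, add plant-only terms, and climb to their ancestors. Settle conflicts with the restrictions one by one, preserving real plant processes. Then annotate again, assigning out-of-set predictions to their most specific permitted ancestors instead of dropping them.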